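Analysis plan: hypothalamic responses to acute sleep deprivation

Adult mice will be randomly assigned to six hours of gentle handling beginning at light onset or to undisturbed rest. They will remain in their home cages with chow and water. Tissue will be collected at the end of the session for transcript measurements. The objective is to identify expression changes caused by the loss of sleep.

The tissue under study senses energy status, which free access to chow does not equalize. Deprived mice may lose about a twentieth of their weight, and intake may be unaltered or more than twice normal. Because laboratories disagree, a local pilot will determine the final groups.

We will record intake net of spillage and calculate weight change as 100 × (final weight − baseline) / baseline. Baseline is the same animal's mean at collection time on two earlier days.

Higher intake will trigger intake matching or food withdrawal in both arms. It will not be taken as excluding a deficit.

Falling weight will trigger an additional undisturbed, fasted arm, since pair-feeding leaves expenditure unmatched. Restriction will be calibrated to the deprived animals' loss, and sleep will be monitored. All arms will be collected at the same circadian time without refeeding.

The primary contrasts will compare deprivation directly with each undisturbed arm. Transcripts differing in both will be candidates, while those reproduced by fasting will be reported as possibly metabolic. Corticosterone will be measured. Weight matching remains unvalidated, and handling stress remains uncontrolled.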